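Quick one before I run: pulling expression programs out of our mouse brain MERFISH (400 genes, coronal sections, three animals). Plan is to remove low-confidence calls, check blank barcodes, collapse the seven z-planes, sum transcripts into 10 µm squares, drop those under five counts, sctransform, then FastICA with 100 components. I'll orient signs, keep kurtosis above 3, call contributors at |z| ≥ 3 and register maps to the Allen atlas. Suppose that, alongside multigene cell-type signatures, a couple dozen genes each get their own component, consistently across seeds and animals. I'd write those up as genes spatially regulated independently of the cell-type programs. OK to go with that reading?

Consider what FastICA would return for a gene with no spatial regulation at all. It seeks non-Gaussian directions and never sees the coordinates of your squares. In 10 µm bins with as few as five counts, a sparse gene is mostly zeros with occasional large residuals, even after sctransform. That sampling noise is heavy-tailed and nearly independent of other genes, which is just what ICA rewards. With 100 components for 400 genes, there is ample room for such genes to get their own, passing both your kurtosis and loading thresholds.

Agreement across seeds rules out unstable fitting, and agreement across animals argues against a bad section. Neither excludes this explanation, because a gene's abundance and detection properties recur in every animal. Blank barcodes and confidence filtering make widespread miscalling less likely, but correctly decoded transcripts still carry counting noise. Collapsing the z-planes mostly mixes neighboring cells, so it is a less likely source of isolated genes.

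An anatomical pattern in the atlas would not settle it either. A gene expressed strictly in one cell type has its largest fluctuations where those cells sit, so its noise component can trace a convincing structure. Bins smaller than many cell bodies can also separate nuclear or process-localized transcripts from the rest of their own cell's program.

Which choice in the pipeline feeds both the counting noise and the fragmentation? It is the 10 µm square. ICA can group genes only if a bin holds enough transcripts for them to rise and fall together. A 40 µm square collects about sixteen times as many, so shared variation should stand out much better against noise. It also mixes cell types, but ICA is built to unmix overlapping sources and does not need pure bins. A gene isolated by sparsity should therefore tend to rejoin its partners as the bins grow.

I would not write these up as independently regulated. Rerun at 20, 30, 40 and 60 µm alongside 10 µm, and plot the fraction of single-contributor components against width. Work safely above any sharp rise, provisionally at 40 µm, provided scattered cell types still appear with several markers. Then see whether your couple of dozen genes have joined multigene signatures. Any that remain alone are only candidates for follow-up.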